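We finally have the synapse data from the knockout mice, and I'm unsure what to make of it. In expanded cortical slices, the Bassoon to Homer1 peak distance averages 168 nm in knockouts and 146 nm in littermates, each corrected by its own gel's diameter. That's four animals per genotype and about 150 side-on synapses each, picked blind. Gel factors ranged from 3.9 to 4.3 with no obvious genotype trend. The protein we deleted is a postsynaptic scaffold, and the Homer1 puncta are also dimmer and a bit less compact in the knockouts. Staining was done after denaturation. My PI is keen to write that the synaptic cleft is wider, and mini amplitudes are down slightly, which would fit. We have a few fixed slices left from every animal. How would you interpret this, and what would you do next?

I'd report a larger Bassoon to Homer1 separation, but wouldn't yet call it a wider cleft. Both proteins sit inside their cells, and the cleft contributes only about 20 to 25 nm, so it would have to nearly double. Smaller minis could simply reflect fewer AMPA receptors.

There are three more plausible explanations, likeliest first:

- Homer1 has redistributed deeper into the spine after losing its scaffold, which fits the dimmer, looser puncta.
- The weakened postsynaptic density expands more, or retains Homer1 differently during denaturation. Gel diameter can't detect this.
- Dimmer puncta bias peak fitting or side-on selection. Check this by comparing intensity-matched synapses.

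Start with your existing profiles, using animals as the replicates. A broader Homer1 profile with an extended cytoplasmic tail and an unchanged cleft-facing edge favours redistribution.

Then stain spare slices for Bassoon, Homer1 and either PSD-95 (if that isn't your knockout) or GluA1/2, processing littermates together. If Bassoon to PSD-95 or receptor distance holds steady while Homer1 moves, the shift is postsynaptic. STED or STORM on unexpanded slices will show whether it exists without the gel.

Reserve one slice per animal for electron microscopy, since a cleft claim needs membrane-to-membrane measurements. Ask your facility whether the fixation is adequate, as you may need fresh animals perfused with glutaraldehyde.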